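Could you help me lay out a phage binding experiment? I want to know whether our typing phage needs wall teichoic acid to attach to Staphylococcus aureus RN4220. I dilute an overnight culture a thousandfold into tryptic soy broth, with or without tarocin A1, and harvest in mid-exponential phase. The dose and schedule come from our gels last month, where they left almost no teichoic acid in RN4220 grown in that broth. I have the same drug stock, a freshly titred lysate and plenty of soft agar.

You can use your established dose and run an ordinary adsorption assay.

The time to doubt a teichoic acid inhibitor is when its reputation comes from broth and the experiment takes place somewhere else. In cells sitting in serum without dividing, for example, a drug that is potent in broth can still let the polymer build up, and even a successful block leaves the old polymer in place. Your cells grow through many generations with the drug, under the conditions in which your gels already showed depletion. You have no need for a second inhibitor or another round of extractions.

1. Grow the tarocin A1 culture alongside a culture containing an equal volume of solvent, following your usual schedule. Harvest both at the same optical density.
2. Wash the cells and resuspend them at matching densities in fresh broth, with whatever calcium supplement your phage normally needs. Keep the drug present in the treated sample.
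3. Add phage at about one particle per hundred cells. Add the same amount to cell-free tubes, with and without drug, to provide the input counts.
4. Incubate for ten minutes, or less if your phage has a very short latent period, so that no progeny are released.
5. Pellet the cells promptly in the cold and filter the supernatants. Dilute them and count plaques on lawns of untreated RN4220.
6. Calculate the fraction adsorbed as 1 − (free phage with cells/free phage in the matching cell-free tube).
7. Repeat with independent cultures on at least three days, and compare treated and untreated values within each day.

If treated cells leave much more phage in the supernatant, you can conclude that efficient attachment depends on wall teichoic acid. If they bind phage just as well, read that in the usual way too, as evidence that normal amounts of the polymer are unnecessary for attachment.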